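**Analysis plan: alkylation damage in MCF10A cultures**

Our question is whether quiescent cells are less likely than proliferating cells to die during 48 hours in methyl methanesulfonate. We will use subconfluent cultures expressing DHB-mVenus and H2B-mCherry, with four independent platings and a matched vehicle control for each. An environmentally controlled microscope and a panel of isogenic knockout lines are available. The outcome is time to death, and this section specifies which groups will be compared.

**Groups.** Genotoxic stress rapidly makes many cycling MCF10A cells quiescent, so grouping by state at dosing could conceal protection. We will therefore measure the cytoplasmic/nuclear reporter ratio at 12-minute intervals from 20 hours before dosing to 48 hours after. Lineages will be designated already quiescent, converting or persistently cycling. Conversion requires either daughters that remain at or below 0.5 from 3 hours after anaphase, or a decline below 0.6 without mitosis.

**Primary comparison.** Each class receives its own Kaplan–Meier curve. The event is the death of a lineage's last member, seen as H2B condensation without division. We expect the lowest survival in persistent cyclers.

**Early deaths.** Lineages dying before they can convert count as persistent, potentially inflating the converters' advantage. We will reclassify those alive at 20 hours after dosing and analyze subsequent deaths alone.

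**Genetic comparison.** Wild-type and p21-knockout cells, which lack spontaneous quiescence, will receive drug and vehicle. Drug-specific excess death in knockouts will count as supporting evidence only, because p21 also affects apoptosis.

We will credit conversion with a survival advantage only if that advantage persists in the 20-hour analysis.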